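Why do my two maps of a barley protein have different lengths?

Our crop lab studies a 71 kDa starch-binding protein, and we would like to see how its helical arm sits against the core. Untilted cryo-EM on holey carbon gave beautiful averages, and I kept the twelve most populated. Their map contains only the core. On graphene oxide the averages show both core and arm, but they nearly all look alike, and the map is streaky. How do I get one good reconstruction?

Best answer: Pairs of maps like these probably begin during grid preparation. In unsupported ice, molecules meet the air–water interface, where a fragile arm can unfold. Graphene oxide can protect them, but favors one resting position. Any molecules that survive in open holes may face other ways, and keeping only your largest classes could have thrown them out. Search for them before tilting.

First, process the graphene oxide images independently and compare similar views across preparations until you can recognize the arm.

Next comes the decisive work. Reopen the complete holey carbon stack, with everything you rejected, and set aside the abundant core-only classes. Reclassify the leftovers in 2D, asking for more classes than before. Keep changing that number and rerunning until you find no additional views with the arm. Accept any class with both the arm and secondary structure, regardless of population. A 3D classification is a tempting shortcut, but may sort the two forms less reliably.

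Now compare orientation plots. Where the rescued particles complement the supported ones, join the intact sets, delete duplicates and refine jointly.

If you need more, collect untilted images of the thinnest occupied unsupported ice. Divide your shortfall by your intact yield: needing 40,000 particles at 20 per micrograph would mean 2,000 micrographs. Holey gold offers steadier quality and more usable area, though you should not expect a higher intact fraction.

Validate the result by angular coverage, directional resolution and the predicted number of helices. A fading arm calls for stricter selection.

Experience with this procedure is narrow, so measure how much of your protein is intact. The support could also be ordering a naturally floppy arm. If you find no complete classes with new angles, try a pilot at 30–35° tilt. Despite the signal loss, that sometimes improves maps below 100 kDa. Expand it only when new views show secondary structure and the reconstruction improves.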